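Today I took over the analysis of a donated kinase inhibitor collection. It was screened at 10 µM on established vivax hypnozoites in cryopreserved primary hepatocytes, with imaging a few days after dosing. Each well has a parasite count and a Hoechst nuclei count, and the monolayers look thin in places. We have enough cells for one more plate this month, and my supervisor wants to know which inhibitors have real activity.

My instinct is to sort by inhibition and fill the plate from the top. But that assumes a poisoned hepatocyte takes its parasite with it. Damaged hypnozoites can remain visible when the host is too unwell to clear them, so a thin monolayer with plenty of parasites might hide a good compound given at too high a dose.

I will sort on nuclei first. Anything down by around 20% or more against vehicle is an open question, whether its parasites fell or stayed. With only one plate, each of those gets wells at 1 µM and 100 nM. The remaining space goes to repeating nontoxic compounds that exceeded about 75% inhibition.

I am looking for hypnozoite counts that drop on dilution while nuclei return to normal. Those compounds will get full duplicate titrations when more cells arrive, and I will call them selective only if that result repeats.

I should warn my supervisor that most will probably be plain cytotoxic. Nobody knows how often this retesting pays off, so I will record our own rate.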